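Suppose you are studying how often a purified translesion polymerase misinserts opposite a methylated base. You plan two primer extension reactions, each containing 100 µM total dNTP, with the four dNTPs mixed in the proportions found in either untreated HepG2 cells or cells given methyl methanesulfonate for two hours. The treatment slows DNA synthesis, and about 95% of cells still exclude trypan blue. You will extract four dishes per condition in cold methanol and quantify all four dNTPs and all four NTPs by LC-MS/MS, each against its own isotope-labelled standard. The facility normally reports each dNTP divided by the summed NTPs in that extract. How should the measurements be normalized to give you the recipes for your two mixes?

Each reaction will contain 100 µM total dNTP, so all you need from the cells is the share belonging to each of the four nucleotides. Any change in overall pool size drops out of your design.

The facility's denominator looks worrying at first. Methyl methanesulfonate can disturb energy metabolism and lower ATP, and trypan blue exclusion shows only that membranes are intact. If the summed NTPs fell, every reported dNTP value would rise, which would mislead you about abundance per cell.

Within one extract, however, all four dNTPs are divided by the same number. When you divide each reported value by the sum of the four reported values, that number cancels exactly. Values of 0.002, 0.002, 0.001 and 0.005 give 20, 20, 10 and 50 µM. Halving the NTP pool doubles all four values and leaves the recipe unchanged. Cell count, protein or DNA content would cancel in the same way, so measuring them gains you nothing here.

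What would survive the arithmetic is an error affecting one dNTP more than another. Unequal ionization is the obvious candidate, but each analyte has its own labelled standard to correct for that. Slower DNA synthesis may well shift the proportions, but that is part of the treatment effect you want to reproduce. The few leaky cells should contribute little nucleotide. Your mixes will represent whole-cell averages, which is the comparison you described.

I would accept the facility's usual report, divide each dNTP value by the sum of the four for that dish, average those fractions across the four dishes in each condition, and multiply by 100 µM. The one check is that the scarcest nucleotide, probably dGTP, gives a clean peak within the quantifiable range, since it shares its mass with the far more abundant ATP. I am very sure of this normalization, because the cancellation holds whatever the treatment does to the NTPs.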